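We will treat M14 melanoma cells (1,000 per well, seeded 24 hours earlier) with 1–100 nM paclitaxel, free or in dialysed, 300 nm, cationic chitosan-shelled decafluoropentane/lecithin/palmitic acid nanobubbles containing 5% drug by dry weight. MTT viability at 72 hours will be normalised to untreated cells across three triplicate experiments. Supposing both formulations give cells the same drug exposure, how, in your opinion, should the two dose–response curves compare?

Paclitaxel acts on microtubules in the same way however it reaches the cell, so with equal exposure the curves should separate only if the carrier has an effect of its own. That deserves a moment's thought, because cationic chitosan can damage membranes, palmitic acid can be toxic, and untreated wells control for neither.

The amounts settle it. Paclitaxel's molecular weight is about 854, so the top dose of 100 nM is about 85 ng/mL. At 5% loading, that corresponds to roughly 1.7 µg/mL of dry formulation, falling to 0.017 µg/mL at the lowest dose. Chitosan generally needs tens to hundreds of micrograms per millilitre to harm cultured cells, and it loses much of its charge at the pH of medium. Even if the whole carrier were palmitic acid, it would supply only about 6 µM, well below usual toxic levels in serum-containing medium. Decafluoropentane is fairly inert and will also be highly diluted. The carrier is therefore unlikely to shift the MTT signal.

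Seventy-two hours allows most cells to attempt mitosis, so both arms should show a clear sigmoidal decline. As a rough estimate, half-maximal inhibition should fall between a few and a few tens of nanomolar, probably with a plateau above zero because arrested cells still reduce MTT.

I would expect the two curves to overlap within experimental error, with essentially the same IC50 and maximum effect.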